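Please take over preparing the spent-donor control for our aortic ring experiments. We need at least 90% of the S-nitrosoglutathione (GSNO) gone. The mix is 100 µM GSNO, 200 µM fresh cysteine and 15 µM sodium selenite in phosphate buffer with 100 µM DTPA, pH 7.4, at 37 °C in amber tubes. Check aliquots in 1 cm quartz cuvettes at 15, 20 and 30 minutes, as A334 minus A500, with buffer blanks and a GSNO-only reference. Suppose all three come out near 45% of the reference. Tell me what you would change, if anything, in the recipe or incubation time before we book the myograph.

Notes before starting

Three matching readings from 15 to 30 minutes mean that whatever I'm measuring has stopped changing, so a longer incubation is unlikely to help. The tempting interpretation is that the reaction stalled with 45 µM GSNO left and needs more cysteine or selenite. That is possible, since selenium catalyses thiol oxidation in air and could exhaust the cysteine early.

But the signal is tiny. GSNO absorbs at roughly 900 per molar per centimetre, making the reference about 0.09 and my residual about 0.04. Thiols reduce selenite to colloidal elemental selenium, which absorbs and scatters much more at 334 nm than at 500 nm. Neither the subtraction nor a buffer blank removes that. At 15 µM, selenium would need a net coefficient near 2,700 per molar per centimetre to supply the whole residual, which is plausible for the colloid. The donor could already be spent, and adding selenite could make the reading worse.

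Cysteine also accepts the nitroso group from GSNO, and S-nitrosocysteine absorbs in the same band. With DTPA suppressing copper-catalysed breakdown and amber tubes limiting photolysis, some could persist and would relax the rings. So I can't simply write the plateau off as selenium. Nitrite, by contrast, absorbs too weakly to matter, contributing only a thousandth or two even at full conversion.

A mixture lacking GSNO would be an imperfect blank, because GSNO changes the thiol chemistry and hence how the particles form. I need a measurement specific to the S-nitroso group.

I'll leave the recipe and timing alone for now and run a Saville assay on a 20-minute aliquot, removing nitrite with acidic sulfamate and reading with and without mercury against GSNO standards. Selenium interference is a substantial risk, though I can't tell yet whether it explains enough of the signal. The myograph gets booked once total nitrosothiol is at or below 10 µM, and only a higher value would justify more cysteine.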